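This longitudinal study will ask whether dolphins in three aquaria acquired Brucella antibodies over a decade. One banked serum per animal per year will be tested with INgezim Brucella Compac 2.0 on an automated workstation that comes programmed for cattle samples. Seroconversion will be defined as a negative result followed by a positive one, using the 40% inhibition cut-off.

We will reprogram the workstation to dispense 5 µL serum and 95 µL diluent. Livestock settings could create spurious seroconversions, since about a quarter of zoo dolphins considered uninfected react at 1:5 and a fifteenth at 1:10. Overshooting to 1:40 can conceal infection.

Our report can safely say that the provisional 1:20 setting removes these reactions while detecting culture-positive striped dolphins. Claiming a precise sensitivity, or that every new infection was captured, would go too far. All years will be scored at 1:20 against the unchanged cut-off.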